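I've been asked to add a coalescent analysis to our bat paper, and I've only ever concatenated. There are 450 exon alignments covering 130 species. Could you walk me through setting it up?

The usual route is to estimate one tree per gene, then summarize them. I'd use IQ-TREE followed by weighted ASTRAL, which downweights the uncertain branches that short exons produce.

First, join exons from the same gene, since they aren't independent loci. Make species names consistent and remove sequences missing more than about half the alignment. Genes needn't contain all 130 species.

With the alignments in one folder, run `iqtree2 -S alignments --prefix loci -m MFP -T AUTO` for a quick first pass. Inspect unusually long branches for misalignment or paralogs, or screen them with TreeShrink. Then run each cleaned alignment with support values, using `iqtree2 -s gene.fasta -m MFP -B 1000`.

Combine those final trees with `cat *.fasta.treefile > genes.tre`, install the ASTER package, and run `wastral -i genes.tre -o species.tre`. Root the result on your outgroup. If a reviewer wants classic ASTRAL, first collapse very weak branches, commonly those below 10% bootstrap. If most gene trees are barely resolved, SVDquartets in PAUP* is a useful check because it works directly from sites.

Weighted ASTRAL handles scattered absences well up to about 60% of species per gene, but may lose its advantage around 80%. If yours are that sparse, compare Asteroid, ASTER's unweighted `astral` and classic ASTRAL, which can also struggle. If many genes cover only one clade, add support-weighted ASTRID, which tends to tolerate that better.

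Support values are local posterior probabilities, with 0.95 or more considered strong. Present the tree beside your concatenated one and add gene concordance factors. Expect any conflicts to fall on short branches, and concentrate your discussion on those that both methods support strongly.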